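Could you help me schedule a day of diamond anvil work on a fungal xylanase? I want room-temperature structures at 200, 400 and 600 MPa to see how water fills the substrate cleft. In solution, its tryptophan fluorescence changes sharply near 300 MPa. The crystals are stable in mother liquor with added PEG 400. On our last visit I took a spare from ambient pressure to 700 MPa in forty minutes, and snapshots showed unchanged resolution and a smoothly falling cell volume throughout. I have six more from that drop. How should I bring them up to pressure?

Most people would raise the pressure in steps, let it settle and collect, and that is the right plan for your crystals.

The schedule needs more thought when a crystal loses diffraction at a conformational transition on the way to the target. Mixed conformers are thought to spoil the lattice, and a night spent well below that pressure can help a fresh crystal get through. Your spare, however, passed every target on a fast ramp with its resolution intact and no break in volume. You have no such loss to prevent. The fluorescence change does not alter this, because crystal packing shifts equilibria seen in solution.

1. Collect an ambient dataset in the same PEG-enriched medium. PEG can bind in clefts and order loops, and you do not want to attribute that to pressure.
2. Load a fresh crystal in that medium with a ruby chip, and take a snapshot to check its quality.
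3. Climb to 200 MPa at about the pace your spare tolerated.
4. Repeat the ruby reading and a weak snapshot a few minutes apart. When pressure and cell dimensions are steady, collect the dataset, then read the pressure again.
5. Do the same at 400 and 600 MPa. Translate or replace the crystal as radiation damage appears. A replacement can go straight to its target.
6. Use remaining crystals in other orientations if the cell's opening limits completeness, merging only data with matching pressures and cell dimensions.
7. Plot volume against pressure as you go, to confirm that these crystals follow the spare's smooth curve.
8. Refine all models with the same resolution cutoff and water-picking criteria, then compare the cleft sites against the ambient model.

There is no need to book a night for equilibration.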